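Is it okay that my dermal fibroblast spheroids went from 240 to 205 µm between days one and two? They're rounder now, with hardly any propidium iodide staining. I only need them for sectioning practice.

Yes, that's normal. Dermal fibroblasts pull together strongly over the first few days, so smaller, rounder spheroids with hardly any propidium iodide staining are just compacting. They're fine to fix now for practice.

- Fix in 4% paraformaldehyde for 30 to 60 minutes at room temperature, then wash in PBS. Let them settle by gravity and use wide-bore tips rinsed in BSA so they don't stick.
- For paraffin, group 10 to 20 in a small plug of 2% agarose, process it like a biopsy and cut at 5 µm. A little eosin during dehydration makes them easier to find.
- For frozen sections, leave them in 30% sucrose overnight, embed in OCT and cut at 10 µm at about -20 °C.

Let them settle into one plane when embedding and start collecting sections early, because it's easy to trim straight through something this small.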